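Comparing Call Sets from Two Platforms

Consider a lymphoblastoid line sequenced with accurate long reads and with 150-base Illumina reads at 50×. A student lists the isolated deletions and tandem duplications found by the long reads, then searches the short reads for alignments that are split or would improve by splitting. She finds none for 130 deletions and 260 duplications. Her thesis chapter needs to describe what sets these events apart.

An empty search has two main explanations: the junction resembles the reference, or it was seldom read correctly. Assuming the first would misdescribe roughly three quarters of such duplications and a large minority of deletions.

To separate them, she assembles each variant haplotype with 2 kb on either side, requiring close agreement with at least three spanning long reads and no leftover variants. Accuracy matters because one wrong base can disqualify every correct short read covering it.

She then slides a 150-base window across each breakpoint. Expected support is the proportion of positions at which the window scores higher against a reference carrying just that variant than against the unaltered one. Finally, she aligns the real short reads to the assembled haplotype and counts exact matches across the breakpoint, comparing them with counts at supported events.

A proportion under 0.3 marks an uninformative junction. One of 0.5 or more, with fewer than five exact reads, points to poor sequencing without identifying its mechanism. High values on both direct attention to the software. She reports these classes separately for each variant type.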